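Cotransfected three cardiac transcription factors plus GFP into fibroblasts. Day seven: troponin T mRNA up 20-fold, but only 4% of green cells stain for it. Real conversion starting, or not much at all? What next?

Probably partial activation of cardiac genes in a few cells, with little true conversion so far. Twentyfold over a near-zero baseline can still be tiny, although a few percent troponin T positive at one week is plausible even with viral delivery. Transient plasmids are the likeliest limitation, because they fade within days and reprogramming needs roughly two weeks of expression. Also, cotransfected plasmids aren't always expressed together, so many green cells may never have made all three factors, and 4% may understate the response in those that did.

1. Check that the signal is real. Compare with GFP-only and secondary-only controls, and run heart RNA for scale. If these are cardiac fibroblasts, matching staining in the GFP-only control suggests contaminating myocytes.
2. Measure co-expression in your fibroblasts. Costain a fresh transfection for the three factors at 24 to 48 hours, or give each plasmid its own reporter so you can sort and follow triple positives. If few cells express all three, delivery is a problem, and more DNA is unlikely to fix it.
3. Switch to sustained expression from one vector. Assuming Gata4, Mef2c and Tbx5, use the polycistronic MGT retrovirus, which favors Mef2c, with puromycin selection on fresh, early-passage fibroblasts. Sendai vectors are an alternative if you must avoid integration.
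4. If delivery is good but conversion stays low, add Hand2 or try about 2.5 µM SB431542 plus 5 µM XAV939. Human cells usually need extra factors, such as MYOCD and MESP1, and more time.

Meanwhile, keep the current cultures to weeks two and four, scoring all cells because GFP will fade. Striated alpha-actinin, rising Myh6, falling Col1a1 and calcium transients would support conversion. Diffuse troponin that disappears would mean transient activation.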